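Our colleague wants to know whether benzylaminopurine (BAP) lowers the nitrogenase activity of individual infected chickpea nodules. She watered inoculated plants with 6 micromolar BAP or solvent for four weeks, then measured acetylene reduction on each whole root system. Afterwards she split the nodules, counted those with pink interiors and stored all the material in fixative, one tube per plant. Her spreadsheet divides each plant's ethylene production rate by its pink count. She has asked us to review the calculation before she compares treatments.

The denominator needs to be measured again. Chickpea given this cytokinin can produce pseudonodules whose centres are pink by harvest even though they hold no rhizobia. Counting them spreads the measured activity over too many structures. If half the pink structures on a plant were pseudonodules, activity per infected nodule would appear halved with no real change in performance.

She should recover the count from the stored tubes.

First, she needs reference material of matching age, fixed in the same way. Uninoculated BAP-treated plants provide the negative, and inoculated solvent-treated plants provide the positive. Uninoculated solvent-treated plants serve to detect contamination.

Next, she should count all structures in each tube, treating paired halves as one, and section their centres regardless of colour. Vibratome slices of 100 micrometres in 3% agarose are suitable. She should stain with 0.05% toluidine blue at pH 4.4 for a time that separates the references.

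A structure enters the denominator only if its central tissue has large cells filled with dark purple material. It is uninfected if several slices contain only smaller cells with unstained interiors, and unscorable if decayed. Wall staining and peripheral vasculature settle nothing, because pseudonodules can show both.

For crowded tubes she can sample at random within each plant and calculate:

Activity per infected nodule = plant's ethylene production rate / (total structures × infected fraction of that plant's sample).

The solvent group's fraction must never stand in for the BAP group's.

Pink pseudonodules are only thinly documented, and scoring error in inoculated, treated plants is unmeasured. To check her negative reference, she can treat about ten fresh pseudonodules from different plants with 1% sodium hypochlorite for five minutes, then rinse, crush and plate them on rhizobial medium at 28°C alongside true nodules. Colonies alone prove little. The test is whether they nodulate sterile-grown chickpea without cytokinin.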